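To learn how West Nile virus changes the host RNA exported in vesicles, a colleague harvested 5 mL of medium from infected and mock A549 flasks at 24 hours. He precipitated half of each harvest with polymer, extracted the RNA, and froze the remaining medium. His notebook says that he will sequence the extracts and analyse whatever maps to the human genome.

**Review:** His infected pellets also contain virions. Keeping only human reads neither restores wasted depth nor excludes host RNA carried by virus particles.

He should clarify the reserved medium, including mock, and add RNase A (1 U/mL) before incubating for one hour at 56°C. This disrupts virions while sparing RNA-containing vesicles. The enzyme is essential because heat alone abolishes detectable infectivity yet leaves residual genomes. He should then centrifuge (3,000 × g, 15 minutes) and precipitate the supernatant. Cargo preservation is not well quantified, so he should compare treated and untreated mock by RT-qPCR.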